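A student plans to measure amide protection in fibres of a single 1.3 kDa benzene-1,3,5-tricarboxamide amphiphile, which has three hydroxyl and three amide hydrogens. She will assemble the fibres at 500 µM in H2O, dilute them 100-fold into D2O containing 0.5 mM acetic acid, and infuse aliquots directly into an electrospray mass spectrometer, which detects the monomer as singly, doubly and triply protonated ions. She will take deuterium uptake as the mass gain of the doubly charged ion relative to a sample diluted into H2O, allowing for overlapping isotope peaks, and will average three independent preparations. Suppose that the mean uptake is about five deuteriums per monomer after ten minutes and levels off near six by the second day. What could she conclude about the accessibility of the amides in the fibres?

She could conclude that most amides remain unexchanged: roughly none have exchanged at ten minutes, and only about one in three by the second day. The plateau near six does not mean that all six sites have been labelled.

The reason lies in the ion she measures. Sprayed from H2O, the doubly charged ion carries two added protons. Sprayed from about 99% D2O, it carries two deuterons instead, which add about 2 Da regardless of what has happened within the fibre. Neither subtracting the H2O reference nor correcting for isotope overlap removes this contribution, and all three preparations share it. Complete exchange would give a gain of about eight.

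Subtracting two leaves about three deuteriums on the monomer at ten minutes and four at the plateau. The exposed hydroxyls exchange almost immediately and account for three. Roughly two-thirds of the amides therefore stay protected for two days, consistent with hydrogen bonding in a core that largely excludes water. The early point says less about burial, because even exposed amides can take minutes or longer to exchange in mildly acidic solution.

She should subtract the charge number from each ion's mass gain and check that the three charge states then agree. Their uncorrected plateaus should be near five, six and seven. A disassembled, fully exchanged sample in acid would establish the true maximum and reveal any label lost in the source.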